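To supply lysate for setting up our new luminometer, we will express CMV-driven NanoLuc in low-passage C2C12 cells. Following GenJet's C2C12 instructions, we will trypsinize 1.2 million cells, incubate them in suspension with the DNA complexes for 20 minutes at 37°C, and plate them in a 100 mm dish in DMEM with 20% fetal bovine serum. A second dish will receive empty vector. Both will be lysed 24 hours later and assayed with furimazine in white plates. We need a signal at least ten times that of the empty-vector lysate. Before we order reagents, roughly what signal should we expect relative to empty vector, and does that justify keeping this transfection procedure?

The step most likely to underperform is transfection, since C2C12 cells take up DNA less readily when crowded or differentiating. Here they are low passage, freshly trypsinized and treated according to the manufacturer's procedure for this line. Plating 1.2 million in a 100 mm dish leaves room for a day's growth, and 20% serum favours proliferation. Some cells may fail to reattach, but twenty minutes in suspension should not cause losses that matter for this purpose.

The required margin is very small for this reporter. CMV is active in myoblasts, 24 hours is ample for NanoLuc to accumulate, and the empty-vector cells contain no luciferase. Their signal will consist of instrument background and weak furimazine autoluminescence. Even if only a few percent of cells were transfected, tens of thousands would be making an exceptionally bright enzyme, and a small aliquot should clear the threshold easily.

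Residual serum can raise substrate background, and white plates can contribute afterglow or a little light from neighbouring wells. None of these should compress the ratio to anywhere near ten. Neat lysate may exceed the detector's linear range, but finding that range by dilution is an ordinary part of setting up a luminometer and has no bearing on the choice of transfection method. Improving efficiency would only add signal that is already in surplus.

Keep the procedure and order the reagents. I expect a signal around ten thousand times that of the empty-vector lysate or higher. The exact ratio is uncertain by at least an order of magnitude, but I am very confident that it will exceed the tenfold requirement.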